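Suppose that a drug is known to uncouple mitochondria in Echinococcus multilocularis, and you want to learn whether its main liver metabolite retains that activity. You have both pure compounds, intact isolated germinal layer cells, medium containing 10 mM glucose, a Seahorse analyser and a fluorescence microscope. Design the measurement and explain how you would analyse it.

Model answer. The design takes an assay developed in one kind of organism into another, along with a correction that depends on inhibitors working. Such a correction measures background only if the target process really stops. Otherwise, some or all of that process is counted as background too.

In the mammalian assay, rotenone plus antimycin A supplies the correction. If the pair has no effect here, subtraction leaves almost no apparent mitochondrial respiration. Small errors in that denominator could then make the metabolite seem far stronger or weaker than its parent.

Intact germinal layer cells are reported, by one laboratory and without explanation, to resist these inhibitors although uncouplers still stimulate them. What remains cannot be assigned to non-mitochondrial processes. I would test the pair against vehicle, with mammalian cells to verify the stocks, and abandon the correction if the parasite trace stayed flat.

I would then inject oligomycin to 1.5 µM, followed by parent, metabolite, FCCP or matched DMSO in separate wells. Each response would be the increase divided by that well's rate immediately before the final injection. I would titrate both compounds across three independent experiments, since equal peaks can hide different potencies. Retained uncoupling should appear as a fractional rise together with lower membrane potential, seen as reduced TMRE fluorescence per aggregate area.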